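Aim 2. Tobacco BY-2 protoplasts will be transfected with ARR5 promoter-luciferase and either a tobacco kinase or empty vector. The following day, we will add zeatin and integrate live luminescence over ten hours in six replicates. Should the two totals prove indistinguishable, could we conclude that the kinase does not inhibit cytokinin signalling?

Referee's response. These totals combine what the stimulus causes with what was already accumulating beforehand. If the second component dominates, removing the first leaves the sum nearly unchanged. A night's luciferase production could therefore make an effective kinase resemble empty vector, and the proposed conclusion would not follow.

My concern comes from Arabidopsis suspension protoplasts, where next-day readings lose most induction, probably masked by accumulated enzyme. That system needs a start about six hours after transfection, plus co-expressed ARR2, because the reporter by itself responds too weakly.

BY-2 cells may differ. Please compare six-hour, eight-hour and overnight starts, with 0 to 2 µg ARR2 plasmid per 200,000 cells, and include mock wells throughout. Select the conditions giving the most reliable hormone-dependent signal after mock subtraction. A negative result would argue against strong inhibition only if that signal is substantial and a known inhibitor, such as ARR22, suppresses it.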